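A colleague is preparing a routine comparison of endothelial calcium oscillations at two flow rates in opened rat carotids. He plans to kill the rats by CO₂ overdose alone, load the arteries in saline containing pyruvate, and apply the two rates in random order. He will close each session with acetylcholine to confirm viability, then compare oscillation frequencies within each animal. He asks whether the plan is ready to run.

Confirming viability with acetylcholine has a blind spot when rats are killed with Pentoject: their excised carotids pass the test although flow-evoked Ca²⁺ signalling is almost gone. That flaw does not affect this plan. His animals receive only CO₂, which leaves the flow response normal and introduces no barbiturate or excipient. Acetylcholine can serve its ordinary purpose of showing that the cells are alive and loaded, and the recordings will measure their response to flow directly. He should run the comparison of the two rates as written.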